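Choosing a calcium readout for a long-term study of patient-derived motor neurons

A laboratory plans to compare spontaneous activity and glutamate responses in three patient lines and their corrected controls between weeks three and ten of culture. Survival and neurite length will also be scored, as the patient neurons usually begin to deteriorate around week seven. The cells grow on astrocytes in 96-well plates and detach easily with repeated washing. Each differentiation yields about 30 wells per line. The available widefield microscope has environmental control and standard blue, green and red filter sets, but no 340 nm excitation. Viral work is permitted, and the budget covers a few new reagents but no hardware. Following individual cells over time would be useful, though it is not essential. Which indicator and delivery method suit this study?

I would use lentiviral jGCaMP8s under the human synapsin promoter in dedicated imaging wells, and score survival and neurites in untransduced sister wells. This needs no loading washes, works with the green filter set and keeps astrocytes out of the signal. The separate wells matter because prolonged GCaMP expression buffers calcium and can affect neurite growth and health, potentially shifting the deterioration being measured.

1. Pilot multiplicities of infection of about 1, 2 and 5, and choose the lowest that gives clear transients. Transduce 10 to 14 days before the first recording, without polybrene, which neurons tolerate poorly.
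2. Allocate about 6 wells per line to weekly spontaneous recordings, 16 to glutamate challenges and 8 to untransduced scoring. Repeat across at least three differentiations, keeping each isogenic pair on the same plate and PBS in the edge wells.
3. Record the same fields for two to three minutes at 10 to 20 Hz, at 37°C with minimal light and at a fixed interval after feeding.
4. Challenge four wells each at weeks three, five, seven and nine, treating them as terminal because glutamate can be excitotoxic. Pilot 10 to 100 µM, added gently from a 5x stock, and finish with 50 mM KCl to identify responsive neurons.
5. Compare survival in the weekly imaging wells with the untransduced ones. Exclude cells with bright, filled nuclei from activity analysis, but report their frequency by genotype.

GCaMP6s is a good substitute if already available, while jRGECO1a suits lines carrying a green marker, although it can form puncta over time.

If even low expression alters the phenotype, switch to 2 µM Cal-520 AM in terminal wells, loading for 45 to 60 minutes and using gentle partial exchanges. It also labels astrocytes, so neurons will need identifying separately. Fura-2 is unsuitable without 340 nm excitation.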